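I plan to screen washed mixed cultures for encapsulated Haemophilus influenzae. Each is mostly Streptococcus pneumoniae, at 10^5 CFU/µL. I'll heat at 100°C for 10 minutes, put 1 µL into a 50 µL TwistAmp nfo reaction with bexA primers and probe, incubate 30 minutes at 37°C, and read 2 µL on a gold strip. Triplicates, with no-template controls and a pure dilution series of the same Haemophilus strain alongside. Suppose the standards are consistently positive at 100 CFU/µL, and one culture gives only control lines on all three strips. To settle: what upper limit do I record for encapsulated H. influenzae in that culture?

Our standards are pure and our sample is mostly pneumococcus, so we need to ask whether the detection limit carries over. Background DNA can inhibit recombinase amplification by tying up its DNA-binding proteins, so let's weigh it. We add 10^5 CFU, each with a genome of about 2 Mb, which comes to roughly 0.2 ng. Allowing tenfold more for chains and dead cells gives about 2 ng. Appreciable inhibition generally takes hundreds of nanograms or more per reaction, so we are well short.

Could debris do it? That many bacteria contribute only tens of nanograms of material, roughly. We have also washed away the medium, boiled the cells and diluted fiftyfold, so inhibition is unlikely. The control lines only show that the strips ran, but the positive standards show that the reagents amplify this strain after the same preparation.

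So we record "encapsulated H. influenzae not detected by bexA assay, below 100 CFU/µL of washed suspension". That is 10^5 CFU/mL, or 100 CFU per reaction, and about 0.1% of the pneumococcal count. Lower levels could still be present.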